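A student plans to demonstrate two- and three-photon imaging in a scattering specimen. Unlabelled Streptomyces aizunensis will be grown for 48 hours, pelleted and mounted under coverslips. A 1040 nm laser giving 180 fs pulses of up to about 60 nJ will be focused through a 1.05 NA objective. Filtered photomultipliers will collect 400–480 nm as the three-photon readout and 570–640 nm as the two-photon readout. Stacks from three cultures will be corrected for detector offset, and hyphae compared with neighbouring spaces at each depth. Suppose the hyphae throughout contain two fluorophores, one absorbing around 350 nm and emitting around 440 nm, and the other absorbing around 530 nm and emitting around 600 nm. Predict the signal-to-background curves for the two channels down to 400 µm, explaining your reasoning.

Imagine we get tidy curves and draw the wrong conclusion. What could offset correction and three cultures have missed? One candidate is mixed excitation orders. Two 1040 nm photons supply the energy of 520 nm light, too little for the blue fluorophore, while three match 347 nm. The orange fluorophore is nearly resonant with two photons, so its three-photon contribution should be small. Blue emission would need a large tail beyond 570 nm to compete, which is unlikely. The harmonics, at 520 and 347 nm, miss both filters. Our assignments hold.

The other candidate is excessive power. Delivering 60 nJ to a shallow focus would saturate and damage the hyphae, but that is only the available maximum. We can hold roughly a nanojoule at the focus and raise the input with depth, confirming slopes near two and three on logarithmic power plots.

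Now we go deeper. Scattering removes focal light exponentially, while the many hyphae above the focus see increasing power. Their two-photon fluorescence fills in the apparent gaps. Cubic excitation suppresses that out-of-focus contribution much more strongly. With a rough attenuation length of 100–150 µm, 400 µm is about three to four lengths, enough to matter in a densely fluorescent specimen.

We therefore predict good contrast in both channels near the surface, probably better in blue. The orange signal-to-background ratio falls progressively towards one, while the blue stays flatter and clearly higher at depth. Blue may decline near 400 µm as aberrations grow and photons become scarce, with the exact depths depending on pellet packing.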